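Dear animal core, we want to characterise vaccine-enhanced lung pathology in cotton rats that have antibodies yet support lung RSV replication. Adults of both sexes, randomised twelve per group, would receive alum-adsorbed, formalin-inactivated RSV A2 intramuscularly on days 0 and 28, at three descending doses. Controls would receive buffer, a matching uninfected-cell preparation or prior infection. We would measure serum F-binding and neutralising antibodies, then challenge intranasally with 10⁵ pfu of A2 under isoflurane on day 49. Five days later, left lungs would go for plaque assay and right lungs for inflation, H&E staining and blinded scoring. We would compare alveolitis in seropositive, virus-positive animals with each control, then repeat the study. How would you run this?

We can start with what the vaccinated rat experiences. Two doses of formalin-treated virus on alum should prime T cells and raise antibodies that bind F but neutralise poorly. Three weeks after the boost, that memory should be well established. The worry is that a strong dose could suppress lung replication, while a weak one could fail to prime. Three descending doses give us a fair chance of finding the window between them, and the two antibody assays will show where each animal sits.

At challenge, isoflurane lets the rat inhale the inoculum into its lower airways, and 10⁵ pfu of A2 should establish lung infection. The rat also inhales culture proteins that it may recognise from the vaccine, which could cause alveolitis independently of viral antigen. The matching uninfected-cell preparation addresses that. Buffer shows us ordinary primary disease, and prior infection shows us a protective recall response.

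Will virus and pathology still coincide when we look? Lung titres peak at roughly day four and are generally still measurable on day five, when recall inflammation should be well developed. Some vaccinated animals may clear early, but the lower doses guard against losing the whole population of interest. Selecting seropositive, virus-positive animals would complicate a claim about the vaccine's overall effect, but here it defines the condition we want to describe. Previously infected controls will probably be virus-negative, as expected of protected animals.

Finally, we can follow the tissue. Infectious RSV is fragile, but routine prompt, cold handling covers that, and assigning separate lungs keeps fixative away from the plaque assay while preserving inflated alveoli for scoring.

I would run this as planned, including the repeat. The remaining risk is that only some doses yield enough qualifying animals, which the dose range already anticipates. I am fairly confident that the design will answer the question.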